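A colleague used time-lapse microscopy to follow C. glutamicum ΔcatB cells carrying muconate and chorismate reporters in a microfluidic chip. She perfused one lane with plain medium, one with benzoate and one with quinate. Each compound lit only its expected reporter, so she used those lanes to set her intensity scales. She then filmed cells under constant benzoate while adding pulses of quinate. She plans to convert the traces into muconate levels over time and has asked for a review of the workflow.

Add a lane that receives both compounds throughout, and compare it with unfed, benzoate-only and quinate-only lanes in the same run. The present controls show that quinate cannot switch on the muconate reporter, but they cannot reveal whether it amplifies the response to benzoate. In this background it can, despite having no route to muconate, so the pulses may invalidate her scale. The full check goes as follows.

1. Set the doses by titrating each compound in the dual-reporter strain, since carrying two sensors can narrow both ranges. Stay below saturation and track growth. Benzoate above about 1 mM can depress both signal and growth.
2. Image the four lanes at matched times and exposures, and obtain mean fluorescence per cell in both colors. Repeat with independent cultures, because cells sharing a lane are not biological replicates.
3. For the muconate reporter, compute E = (F_both − F_quinate)/(F_benzoate − F_unfed). A value exceeding 1 by more than replicate variation indicates enhancement. Swap the compounds in the formula to check the chorismate reporter.
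4. Lower quinate stepwise. Even 0.1 mM can enhance the signal, so weak pulses need checking too.
5. Repeat with cells carrying only the muconate sensor. The boost should persist, showing that it does not need the second reporter.
6. Delete qsuB and rerun all four lanes. QsuB directs quinate carbon to the protocatechuate branch of the β-ketoadipate pathway, whose catechol branch receives benzoate. Expect the deletion to remove the boost.
7. Rebuild both scales in the mutant. The benzoate-only response should change little, while the chorismate response to quinate should rise, probably because more carbon stays in the shikimate pathway.
8. Measure muconate by LC-MS in matched cultures before equating brightness with production.

Support for this effect is limited to fluorescence from this precursor pair and organism in rich medium. Her own lanes must establish whether it occurs under perfusion, and how strongly.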